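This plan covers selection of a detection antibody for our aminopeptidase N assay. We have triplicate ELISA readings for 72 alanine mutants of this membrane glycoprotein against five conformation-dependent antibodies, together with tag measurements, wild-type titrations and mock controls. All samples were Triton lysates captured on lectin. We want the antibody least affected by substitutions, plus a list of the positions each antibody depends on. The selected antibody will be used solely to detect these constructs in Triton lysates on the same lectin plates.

The existing ELISA data are sufficient for this decision. Confirmation on cells becomes necessary when binding in lysates is offered as evidence that the membrane-associated fold tolerates mutation, since the two presentations can give different verdicts. Our intended samples are solubilized and captured exactly as the screened samples were. We will therefore analyze the plates directly.

**Assay range.** We will verify from the wild-type titrations that lysate and antibody concentrations lie in the linear range. Saturated plates will be repeated, because they could make a substitution-sensitive antibody appear dependable.

**Normalization.** For each antibody, binding will equal 100 × (mutant − mock)/(wild type − mock), using controls from the same plate. Mutants expressing at less than about 40% of wild type by tag will be listed separately, so that a shortage of antigen is not counted against an antibody.

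**Panel-wide losses.** After confirming that the panel covers several independent sites, we will flag mutants below 50% with all five antibodies as possibly misfolded under assay conditions. They will be excluded from residue assignment. The triplicates will show whether calls near a threshold are reproducible.

**Antibody-specific losses.** An unflagged position will count as a candidate epitope residue when binding is below 25% for one antibody and above 75% for its noncompeting controls. We will view these positions on the structure and annotate those likely to support a site indirectly.

**Selection.** The main result will be the number of adequately expressed, unflagged mutants for which each antibody retains more than 75% binding. We will choose the antibody with the broadest coverage, breaking ties by replicate precision, and list the constructs it detects poorly.

**Reporting.** Conclusions will describe recognition of aminopeptidase N after Triton extraction and lectin capture, which is the property that users of the assay need to know.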